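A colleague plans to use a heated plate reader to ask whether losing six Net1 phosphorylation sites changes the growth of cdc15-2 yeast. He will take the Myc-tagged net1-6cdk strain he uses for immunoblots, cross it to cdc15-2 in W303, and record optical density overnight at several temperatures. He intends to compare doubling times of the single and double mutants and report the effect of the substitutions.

The plan needs an untagged allele, because replicate wells cannot separate the substitutions from whatever else that strain carries. On plates, untagged net1-6cdk suppresses cdc15-2 in W303, while a C-terminal TEV-9Myc version is briefly reported to worsen it. Either the tag or an unnoticed strain difference might explain that.

He should introduce only the substitutions at the native locus, confirm them by sequencing, and run tagged and untagged double mutants beside the singles, all in W303. If they disagree, he should add tagged wild-type NET1 and independent isolates. The reported effect should come from the untagged curves.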